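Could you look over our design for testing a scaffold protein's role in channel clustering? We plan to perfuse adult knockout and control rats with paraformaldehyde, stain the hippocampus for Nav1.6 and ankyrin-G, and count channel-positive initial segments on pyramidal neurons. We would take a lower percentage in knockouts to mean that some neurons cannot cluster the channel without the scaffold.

In mouse Purkinje cells, such a deficit can disappear under another staining protocol, and your rat neurons may behave similarly. Before changing fixative, compare paraformaldehyde with glyoxal, using two Nav1.6 antibodies and at least three rats per genotype for each fixative. Glyoxal with the second antibody is worth trying first, though it may not suit this tissue. Keep ankyrin-G throughout, and score fraction and unsaturated intensity blind, per rat. Equal fractions with fainter knockouts mean reduced signal. Claim missing clusters only if the deficit holds under a second protocol that labels nearly all control segments.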